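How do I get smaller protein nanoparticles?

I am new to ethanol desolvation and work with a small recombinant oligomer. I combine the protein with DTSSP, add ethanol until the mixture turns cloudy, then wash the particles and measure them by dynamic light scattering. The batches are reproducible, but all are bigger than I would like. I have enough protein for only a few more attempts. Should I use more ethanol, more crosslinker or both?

Best answer: Spend your next attempt on making the particles with no crosslinker present, and fix them once they are back in buffer.

It sounds reasonable that extra DTSSP would freeze particles before they grow. However, raising the amount present during desolvation can make them bigger. The likely explanation, which has not been tested, is that ethanol pushes proteins together and DTSSP turns their passing contacts into lasting bridges. The ethanol ratio tends to matter much less, except perhaps near the point where precipitation begins.

Start with 1 mL of protein at about 3 mg/mL in phosphate-buffered saline. At room temperature, run in four volumes of absolute ethanol at 1 mL/min while stirring at 600 rpm. Collect the particles at 15,000 × g for 15 minutes, then sonicate them into 1 mL of buffer that contains no amines. If you want a protein coat, include that protein here at about 3 mg/mL.

Next, bring DTSSP to 5 mM and stir for an hour at 4 °C. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes. Centrifuge at 20,000 × g for 30 minutes at 4 °C and sonicate into your final buffer. Expect something in the region of 200 nm, with coated particles slightly larger than bare ones.

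Read these beside your usual preparation in the same aqueous buffer. Electron microscopy will tell you whether a high reading means big particles or clumps, and a reducing gel should show that the particles release monomers. Measure your yield too, because some proteins redissolve before they are fixed. In that case, add just enough DTSSP during desolvation to preserve the cores.

This advice rests on a single protein and crosslinker, so repeat the comparison. If any material remains, try one ethanol ratio on either side of 4:1.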